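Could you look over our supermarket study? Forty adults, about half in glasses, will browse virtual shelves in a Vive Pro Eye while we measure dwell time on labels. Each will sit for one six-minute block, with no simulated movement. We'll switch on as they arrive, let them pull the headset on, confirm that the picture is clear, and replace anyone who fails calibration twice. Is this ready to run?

Motion sickness is the usual concern in VR, but six seated minutes without simulated movement should cause little.

I'm more concerned that you check the fit by what the wearer sees. When one piece of equipment goes on over another, soft parts can get bent across a sensor's light path while leaving the person's view open. A fitting fault then looks like an unsuitable participant.

On this headset, glasses tend to push the rubber light-blocking flaps at the bottom against the lenses, covering the infrared illuminators, sometimes with the picture intact. This is probably behind some calibration failures, as is fog in a cold headset. Two attempts with the same fit would leave the flaps where they were, so you could dismiss trackable people and skew your sample.

Warm the headset beforehand, and check that both sets of lenses stay clear when worn. Fold the flaps down as you ease it over the glasses, and make sure the frames haven't pushed them back. After a failure, remove it, check flaps and fog, and refit before replacing anyone. Glasses wearers generally calibrate this way, but their gaze remains less accurate and precise, so include some in the pilot that sets your label regions.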